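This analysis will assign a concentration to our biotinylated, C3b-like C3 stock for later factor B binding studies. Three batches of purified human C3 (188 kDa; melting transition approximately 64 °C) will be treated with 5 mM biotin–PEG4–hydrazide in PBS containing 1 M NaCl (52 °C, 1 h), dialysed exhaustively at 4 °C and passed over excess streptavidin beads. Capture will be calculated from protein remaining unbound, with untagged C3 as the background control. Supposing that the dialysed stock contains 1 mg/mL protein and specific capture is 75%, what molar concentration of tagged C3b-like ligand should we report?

Let's follow one C3 molecule through the procedure. It starts with a single thioester tucked inside the protein. At 52 °C it flexes enough for the hydrazide to attack, leaving one biotin attached and the thioester open. That releases the restraint on the native conformation, so the molecule can rearrange into the C3b-like form. It keeps its C3a domain, so we still use 188 kDa, and the tag adds negligible mass.

Does it survive the hour? We are about 12 °C below the melting transition, although irreversible unfolding can accumulate below a midpoint. A misfolded molecule could carry biotin and be captured without ever binding factor B. That would have to affect a tenth or more of the tagged protein to shift our figure appreciably. With this temperature margin, we would expect mostly folded protein, and any precipitate cleared before the protein assay would not be counted.

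Next it spends many hours in cold dialysis. Could it lose its tag or remain native-like? The acyl hydrazide linkage is stable at neutral pH, and reforming the thioester would require expelling the tag, which is very unlikely in the cold. Rearrangement can lag behind thioester opening, but a warm hour followed by prolonged dialysis should allow most molecules to convert. Meanwhile, free biotin reagent leaves, so our molecule meets excess beads with little competition. A neighbour that reacted with water may also be C3b-like, but it has no tag and correctly stays out of our count.

So we divide 1 g/L by 188,000 g/mol to get 5.3 µM total C3, then multiply by 0.75. We should report about 4.0 µM tagged C3b-like ligand, equivalent to 0.75 mg/mL, stating that this is based on specific streptavidin capture. If we later measure factor B binding in solution, we should remember that the untagged quarter may bind too.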